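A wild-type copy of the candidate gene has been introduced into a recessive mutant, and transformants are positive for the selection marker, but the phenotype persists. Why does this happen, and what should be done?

Most often the transgene is not making enough functional product. Selection shows that the marker is present, but does not establish that the gene is intact or expressed. The causes worth checking, in rough order, are these:

1. The insert is silenced, truncated or poorly expressed. Examine several independent transformants, ideally ten or more for random insertions, by PCR across the gene and by RT-qPCR that distinguishes the transgene from the mutant transcript. Retest those that express it.
2. The construct is inadequate. A short promoter, wrong isoform, cloning error or disruptive tag can each prevent rescue. Sequence the whole plasmid, then try an untagged genomic copy with its introns and generous flanks, or a fosmid or BAC. Occasionally even a fosmid misses distant regulatory elements, so if independent alleles support the gene, extend both flanks with a larger clone or, in C. elegans, co-injected overlapping fosmids.
3. The candidate is wrong, or a second mutation contributes. Backcross, check cosegregation, and see whether an independent null has the same phenotype and fails to complement your mutant.
4. The dose or timing is wrong. Excess product can mimic loss of function, so try a single copy under its own promoter. Maternal effects may require scoring the next generation.
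5. The mutant product interferes with the normal one. This is less likely for a recessive allele, but can matter when the transgene is weak. Recheck heterozygotes and try rescue in a null.

Start by confirming the host genotype, sequencing the construct and measuring expression, since these take only days. Score the phenotype quantitatively beside wild type and an empty-vector mutant control, because partial rescue is easy to miss. Also put the construct into wild type to see whether it causes a defect itself.

Variation between lines points to insertion site or dose. Uniform failure despite good expression points to construct design or the wrong gene. If the construct rescues an independent null but not your mutant, suspect another lesion.

If it remains unclear, correct the mutation at its native locus. If that also fails to restore the phenotype, return to mapping and whole-genome sequencing.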